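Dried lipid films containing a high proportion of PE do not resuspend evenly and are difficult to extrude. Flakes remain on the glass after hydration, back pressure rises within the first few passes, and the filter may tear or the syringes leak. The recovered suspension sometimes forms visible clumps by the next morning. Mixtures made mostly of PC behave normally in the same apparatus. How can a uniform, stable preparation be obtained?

The likeliest cause is the PE itself, which hydrates poorly and, when unsaturated, favours nonbilayer structures. Lowering its proportion and adding charged lipid usually helps most.

1. Start with 30 mol% DOPE, 10 to 20% DOPG or PI if the experiment allows, and DOPC for the remainder. Increase PE stepwise, expecting trouble above roughly 50 to 60%.
2. Dry a thin film in a round-bottomed flask and apply vacuum for at least two hours, since thick films and residual chloroform hinder hydration.
3. Hydrate at 1 to 2 mM lipid for an hour with vortexing, in 20 mM HEPES, pH 7.5, with no more than 100 mM NaCl. Omit magnesium and calcium, which promote aggregation.
4. Match the temperature to the lipid. Use room temperature for DOPE mixtures, because heat favours the hexagonal phase, but 35 to 40 °C for POPE. Saturated PEs need to be above their much higher melting temperatures.
5. Freeze and thaw five to ten times, then extrude through 400 nm before making 21 passes through 100 nm. If pressure climbs, dilute the sample and change the filter.

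Use the liposomes that day, checking size by light scattering if possible. If more PE is essential, try hydrating at pH 9 in low salt, or adding 2 to 5% PEG-lipid, though PEG can hinder protein binding.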